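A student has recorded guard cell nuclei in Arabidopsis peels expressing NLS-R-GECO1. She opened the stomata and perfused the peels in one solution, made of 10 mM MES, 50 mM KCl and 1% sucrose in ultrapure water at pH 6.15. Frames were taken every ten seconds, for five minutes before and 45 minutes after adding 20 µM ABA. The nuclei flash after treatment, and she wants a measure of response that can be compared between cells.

Start with fluorescence, F(t) = k·g(t), where k reflects sensor abundance and optics, and g depends on nuclear Ca²⁺. At rest, F₀ = k·g₀. It follows that y = (F − F₀)/F₀ = (g − g₀)/g₀, so differences in k between cells cancel.

This measures the response only if F₀ represents rest. That assumption can fail when the baseline is recorded in opening buffer containing CaCl₂, because even 20 µM can drive nuclear fluctuations. These raise F₀, shrink y and contribute peaks unrelated to ABA. Her solution contains no added calcium, so that source of background is absent, and she can use her baseline as recorded.

She should therefore average the 30 frames before treatment to obtain F₀ and calculate y for each nucleus. A transient drives y up and back down, so she counts each rise and fall of at least 0.5 as a peak, provided this exceeds her noise. Because transients vary in shape, she also integrates. Each pair of consecutive frames bounds a trapezoid, giving a total area of Σ(y₁ + y₂)(t₂ − t₁)/2.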